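During meiosis, a protein scaffold zips yeast chromosomes together in pairs. Mutants that make few DNA breaks build it poorly. Hold them in a long arrest for easy collection, however, and some catch up, probably because breaks continue to form. Their defect then looks deceptively mild.

In worm embryos, delay removes evidence instead. The enzyme that unwinds DNA may assemble without becoming active, then disappear before mitosis, possibly through instability. Someone inspecting only mitotic chromosomes diagnoses failed assembly. In each case, the state of interest has been replaced by the time it is scored.

Consider a worked case.

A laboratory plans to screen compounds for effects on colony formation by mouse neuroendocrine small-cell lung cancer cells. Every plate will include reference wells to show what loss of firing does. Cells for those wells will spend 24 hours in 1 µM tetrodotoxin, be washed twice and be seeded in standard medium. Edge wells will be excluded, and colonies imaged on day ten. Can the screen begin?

The reference is defined by its condition at seeding but read ten days later, with ample time to change. Like the yeast's pairing defect or the worm's idle enzyme, silence will be gone at inspection. What replaces it is particular to these cancer cells: washout raises phospho-CREB, an activity marker, and increases colony formation, probably because the cells compensate and become hyperactive. The reference would point the wrong way, and true silencers might be rejected for failing to resemble it.

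Yeast and worms can be examined at an earlier stage. Colonies cannot, so inhibition must span the assay. The laboratory should keep 1 µM tetrodotoxin in the reference wells until imaging. Before screening, it should compare vehicle, continuous block and washout on a pilot plate, including a non-excitable line that should respond to neither treatment. Once continuous block is confirmed to reduce colonies only in the excitable cells, that condition becomes the reference.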